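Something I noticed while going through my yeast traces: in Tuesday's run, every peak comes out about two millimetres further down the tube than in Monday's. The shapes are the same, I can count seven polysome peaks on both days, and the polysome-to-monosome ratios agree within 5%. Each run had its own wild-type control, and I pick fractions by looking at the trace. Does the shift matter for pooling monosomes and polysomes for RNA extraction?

No, the shift doesn't matter, so go ahead and pool. Matching shapes, seven resolved polysome peaks and ratios within 5% mean that the two runs separated equally well. A couple of millimetres is ordinary variation from gradient pouring, loading volume or the spin, and choosing fractions from each trace already corrects for it.

Just use the same landmarks on both days:

- For monosomes, take the 80S peak from the trough after 60S to the trough before the disome.

- For polysomes, start at the same peak each time, whether that is the disome or trisome, and finish at the same point relative to the heaviest polysomes.

- If a fraction straddles a boundary, apply one rule throughout. Leave it out if you want the cleanest pools, or assign it to the side holding most of its material if you want full recovery.

Allow for the delay between the UV cell and the collector if your software doesn't already do so. If you plan to compare how much of a transcript is in each pool, add an equal amount of spike-in RNA to each whole pool before extraction, since their volumes and sucrose content will affect recovery. Diluting the heavy fractions with an equal volume of RNase-free water also helps the phases separate properly with phenol. Then compare each sample with its own day's wild type.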